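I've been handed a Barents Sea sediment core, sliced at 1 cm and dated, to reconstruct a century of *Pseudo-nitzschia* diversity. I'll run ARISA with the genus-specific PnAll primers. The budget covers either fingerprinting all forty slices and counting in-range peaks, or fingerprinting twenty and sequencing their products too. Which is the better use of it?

Under the first option, amplification is my only evidence of identity, and I'm taking it into new material. A reagent that seemed exclusive can find other targets when the mixture changes, and they all get booked under one name. QUMA-1 does this: it marks four-stranded RNA in human cells, but in malaria parasites much of its signal is DNA.

My mixture is whatever has sunk from the water and ice. If other diatoms amplify, I'd overcount species, and might read a history of ice cover as a history of *Pseudo-nitzschia*. For sediment that's only a suspicion, since I don't know whose DNA survives.

In Arctic water, though, PnAll does amplify *Fragilariopsis oceanica*, at 190 bp, and unidentified peaks may be other polar genera. So I'll take the twenty slices. Sequencing should tie each peak size to an organism and calibrate my instrument. Only confirmed *Pseudo-nitzschia* will enter richness or the denominator, while *F. oceanica* and anything unassigned get their own columns as shares of total signal.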